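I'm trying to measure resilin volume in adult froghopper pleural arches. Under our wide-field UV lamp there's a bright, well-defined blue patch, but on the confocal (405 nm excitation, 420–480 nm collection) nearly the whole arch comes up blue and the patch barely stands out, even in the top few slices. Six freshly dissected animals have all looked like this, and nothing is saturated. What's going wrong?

Chitinous cuticle also fluoresces blue at 405 nm, and this line probably excites resilin poorly, since it absorbs best near 320 nm. Counting blue voxels would tend to overestimate the volume, so stain the resilin instead.

Photograph the patch under UV first, then stain overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. Dehydrate in ethanol and clear in methyl salicylate, checking on one arch that the stain survives.

Scan sequentially at 488 nm for resilin (collecting 520–580 nm) and 405 nm for cuticle (410–465 nm). Use an unstained arch to set the offset that suppresses cuticle's weaker 488 nm signal. Segment the dye channel, and with an air objective multiply the z-spacing by about 1.54.

The dye isn't chemically specific, so check it against your UV photographs. If they disagree, try a 355 nm laser (collecting 400–460 nm), or photograph unstained serial 30–50 µm sections under UV and multiply summed patch area by section spacing.

Unstained resilin should dim reversibly in acid, which helps confirm the patch. Report resilin-rich volume, since the arch is a composite with chitin.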